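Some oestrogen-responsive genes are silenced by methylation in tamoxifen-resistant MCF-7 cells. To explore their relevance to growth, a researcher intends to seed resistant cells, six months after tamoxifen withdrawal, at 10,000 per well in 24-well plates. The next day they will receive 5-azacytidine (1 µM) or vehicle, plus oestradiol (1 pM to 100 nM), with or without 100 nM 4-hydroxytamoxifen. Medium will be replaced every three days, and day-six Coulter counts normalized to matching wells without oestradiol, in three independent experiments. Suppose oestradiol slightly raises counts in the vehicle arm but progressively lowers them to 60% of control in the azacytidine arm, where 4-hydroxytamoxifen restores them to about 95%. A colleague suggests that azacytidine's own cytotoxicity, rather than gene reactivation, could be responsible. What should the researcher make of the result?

Let's start with what azacytidine needs. Its use as a demethylating agent was worked out in dividing cells, because it must enter DNA to trap methyltransferases. Resistant MCF-7 cells divide, and six days allows several doublings. The drug decays between medium changes, but pulses can still produce heritable demethylation.

At 1 µM we should expect some toxicity, so we look at the denominator. Each azacytidine well is compared with azacytidine wells lacking oestradiol. If the drug halves both counts, that cancels. Toxicity alone gives us neither an oestradiol dose response nor its reversal by 4-hydroxytamoxifen.

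We can make the objection stronger, though. Oestradiol might push more cells into S phase, increasing azacytidine incorporation, while the antagonist protects them. That would be a serious concern in parental MCF-7 cells, whose cycling depends strongly on oestrogen. Our resistant cells grow without it, and oestradiol barely raises their counts. Such a small push is unlikely to cause an extra 40% loss unless azacytidine is already killing very heavily, which the raw counts would show.

We should therefore conclude that azacytidine has uncovered a growth-inhibitory response to oestradiol, mediated by the oestrogen receptor, which the drug's own cytotoxicity does not explain. Reactivation of silenced genes is the likeliest reading. To assign the effect to particular genes, we would show their demethylation and oestradiol-dependent re-expression, then test whether knocking them down removes the inhibition. The counts alone don't tell us whether cells die or divide more slowly.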